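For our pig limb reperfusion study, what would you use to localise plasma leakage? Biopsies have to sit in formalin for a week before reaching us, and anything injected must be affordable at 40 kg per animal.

I'd immunostain for the pig's own fibrinogen in paraffin sections. There is nothing to inject, formalin fixes the leaked protein in place, and it generally remains detectable after a week with antigen retrieval. Normal muscle has little outside vessels, so leakage stands out, and adjacent sections give you H&E.

Use a rabbit polyclonal with documented pig reactivity, which many anti-human fibrinogen antibodies have, followed by peroxidase-based polymer detection and DAB. Before the study, fix spare injured and normal muscle for the same week. On 4 µm sections, compare 20 minutes of heat retrieval at pH 6 and pH 9 across three antibody dilutions, trying proteinase K if both are weak. Block endogenous peroxidase and include a no-primary control. Plasma within vessels provides an internal positive control.

Take biopsies at baseline, at the end of ischaemia and during reperfusion, with matching contralateral samples. Use a fresh site several centimetres away each time, because a biopsy causes leakage itself. Keep pieces no more than 5 mm thick, in at least ten volumes of neutral buffered formalin, and standardise fixation time. Measure extravascular stained area blind, excluding crushed edges and haemorrhage. Score staining inside fibres separately, since that indicates fibre membrane damage.

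Albumin or IgG staining is a useful second marker on the same blocks and may reveal milder leakage, although both have more normal interstitial background. All three show accumulated leakage rather than a rate.

If you need leakage over a defined interval, Evans blue is affordable at roughly 10 to 20 mg/kg, or 0.4 to 0.8 g per pig. It won't localise reliably after formalin and paraffin, so it is only worthwhile if the surgical team can photograph cut surfaces or freeze samples. They could also weigh a fresh piece and dry it to constant weight at 60 °C, giving you a cheap, independent measure of oedema.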